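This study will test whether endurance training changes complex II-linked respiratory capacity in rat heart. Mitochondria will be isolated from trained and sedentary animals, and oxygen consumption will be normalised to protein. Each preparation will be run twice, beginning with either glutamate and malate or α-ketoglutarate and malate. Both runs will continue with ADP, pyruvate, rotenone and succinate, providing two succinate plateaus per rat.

The primary analysis will use only plateaus from runs begun with 10 mM glutamate and 2 mM malate. The two runs will not be averaged, because starting substrates can matter even after rotenone. Glutamate clears oxaloacetate, a complex II inhibitor, whereas α-ketoglutarate favours its formation. This probably explains why α-ketoglutarate can substantially lower succinate rates and hide group differences in brain mitochondria. Heart may behave differently, so we will calculate 1 − (plateau with α-ketoglutarate / plateau with glutamate) per rat and test whether the training effect depends on background. Agreement under α-ketoglutarate alone will not establish equal capacity.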